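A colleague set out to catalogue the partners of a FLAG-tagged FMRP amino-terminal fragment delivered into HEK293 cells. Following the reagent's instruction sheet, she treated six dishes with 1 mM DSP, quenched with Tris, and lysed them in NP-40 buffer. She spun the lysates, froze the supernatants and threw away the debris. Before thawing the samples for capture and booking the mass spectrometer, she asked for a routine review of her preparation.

Hold the booking, because most of the bait may have gone out with the debris. At 0.5–1 mM, DSP can make this fragment largely insoluble, probably by linking the RNA-protein assemblies it joins into networks. Whatever remains in her supernatants may be a small, unrepresentative share. The range that preserves solubility is roughly a hundred times lower, at 1–10 µM, so retrying at 500, 250 and 125 µM could fail in the same way.

She should treat fresh cells with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature, with 10 µM as her provisional choice. After quenching and lysis, she should run equal cell equivalents of pellet and supernatant on a reducing gel and probe for the fragment and endogenous FMRP. The dose to adopt is the highest before either protein's pellet-to-soluble ratio climbs clearly above the untreated value.

These concentrations have narrow support, and a soluble bait is not necessarily a crosslinked one. She should also compare partner recovery with and without DSP before scaling up.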